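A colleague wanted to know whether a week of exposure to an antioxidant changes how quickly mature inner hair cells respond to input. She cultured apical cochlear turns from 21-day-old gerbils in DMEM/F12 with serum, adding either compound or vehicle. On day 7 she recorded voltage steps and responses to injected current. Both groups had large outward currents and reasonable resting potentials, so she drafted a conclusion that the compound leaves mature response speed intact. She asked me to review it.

Her conclusion needs cells that are still mature, and these probably are not. Fast voltage responses depend on BK current. The roughly 1.1 mM calcium in her medium closes most resting transducer channels, removing a depolarising current that maintains maturity. Expect BK to vanish by about day 5 and the immature inward rectifier, I_K1, to reach around 100 pA by day 8. Her vehicle group may have had no BK left to lose.

Her health checks would miss this. A large, slow delayed rectifier persists, and I_K1 can sustain the resting potential.

She should reopen the traces and measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Freshly dissected cells should give nanoamperes. She should also look for I_K1 activating on hyperpolarisation from −64 mV.

I recommend repeating both groups with free calcium buffered to about 40 µM, using roughly 2.2 mM HEDTA and verifying the concentration. Preservation may be partial, and the timings rest on few cells, so acute recordings belong in the comparison too.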